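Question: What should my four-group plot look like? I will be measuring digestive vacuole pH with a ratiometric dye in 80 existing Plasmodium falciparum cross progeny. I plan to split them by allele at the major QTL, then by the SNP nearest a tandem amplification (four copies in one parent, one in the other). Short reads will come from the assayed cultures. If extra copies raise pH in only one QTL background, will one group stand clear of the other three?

Best answer: Your second split labels each clone by a stable marker next to something that need not be stable. A tandem array can lose or add units in the course of one cross, while the adjacent SNP goes on identifying the same parent. A group that is uniform by genotype can then hold a wide range of doses.

If that happens here, the group you expect to stand clear will be smeared out. Clones that kept their copies will have raised pH, and those reduced to one will sit with their unamplified counterparts. The mean difference will shrink, and with only about 20 clones per group you could mistake it for noise. The parental counts can't tell you how much this array changes. Remember too that the major QTL will separate the backgrounds on its own.

Your reads let you draw a better plot. For every clone, remove duplicates and divide mean depth across the repeat unit by mean depth in single-copy flanks, which gives that culture's average copy number. Put this on the horizontal axis and pH on the vertical, with one panel per major-QTL allele, and colour the points by flanking SNP. Fit pH to copies, QTL genotype and their interaction, and report both slopes with confidence intervals. If your hypothesis holds, one panel should show a rise and the other should be flat. Wherever counts vary among carriers of the amplified parent's SNP, refit using those clones alone to distinguish dosage from linked variants.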